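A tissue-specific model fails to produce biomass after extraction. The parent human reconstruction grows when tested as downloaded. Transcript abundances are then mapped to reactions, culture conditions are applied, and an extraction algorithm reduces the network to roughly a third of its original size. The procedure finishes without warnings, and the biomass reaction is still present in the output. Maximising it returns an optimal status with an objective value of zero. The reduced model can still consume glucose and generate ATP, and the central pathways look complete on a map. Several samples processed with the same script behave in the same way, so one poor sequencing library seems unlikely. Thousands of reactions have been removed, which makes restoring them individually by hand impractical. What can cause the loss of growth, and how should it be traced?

Most likely, at least one biomass precursor can no longer be made, either because the culture conditions removed its source or because extraction removed its pathway. One missing lipid or nucleotide gives zero growth despite normal ATP production. The parent was tested only as downloaded, so check the medium first.

1. Apply the identical culture bounds to the unreduced parent. If growth stops, look for mismatched exchange identifiers, reversed uptake signs, closed sinks and omitted nutrients, particularly those supplied by serum. If it grows, extraction is responsible.
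2. In whichever model first fails, add a temporary demand for each biomass precursor and maximise them one at a time. Zero flux identifies the blocked components. If all can be made, check that biomass by-products can be removed and any carriers recycled. If the parent is Recon3D 3.01 on lipid-free medium with sinks closed, expect blocked phospholipids, because its generic acyl groups (Rtotal, Rtotal2 and Rtotal3) have no synthesis route. Repair that before extraction by pooling real acyl-CoAs into Rtotal-CoA and making the three forms interconvertible.
3. If extraction is responsible, check whether growth was actually required. Retaining the biomass reaction does not guarantee that it carries flux. Expression thresholds often remove weakly expressed steps, transporters and reactions without genes, so inspect these along the blocked pathways.
4. Check the fraction of model genes matched to expression data. Identifier mismatches or missing values treated as zero would damage every sample alike.
5. If growth was required but still lost, examine tolerances. Trace biomass components need tiny fluxes that can be mistaken for zero, so lower the pruning cutoff and tighten the solver tolerance with it.

The lasting fix is usually to repeat extraction on a medium that supports the parent, with biomass in the protected core and, where supported, a lower bound of about 10% of parent growth. Protect the necessary exchanges too.

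If that fails, use automated gap filling with the constrained parent as the reaction source, penalising poorly expressed reactions. Record the additions, since predictions that depend on them have weaker support, and make the script test growth after every stage.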